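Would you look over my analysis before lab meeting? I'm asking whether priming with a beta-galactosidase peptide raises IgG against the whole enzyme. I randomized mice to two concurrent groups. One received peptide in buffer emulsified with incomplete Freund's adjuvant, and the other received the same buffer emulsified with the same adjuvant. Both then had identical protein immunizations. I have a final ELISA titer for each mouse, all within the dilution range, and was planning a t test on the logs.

Your t test is the right analysis. Priming comparisons become ambiguous when the only reference animals receive an unrelated peptide, because that peptide can itself depress the later antibody response and make the test peptide look helpful. Your reference mice received just buffer and adjuvant. There is no control peptide to lower their titers, so your comparison already measures the effect of adding your peptide.

Take log10 of each titer and plot the values by group, looking for marked skew or outliers. Run a two-sided Welch's t test with one value per mouse. Subtract the reference mean from the peptide mean and obtain the 95% confidence interval. Then raise 10 to the power of that difference, and of each limit, to get the ratio of geometric mean titers and its interval.

If the whole interval lies above one, report that peptide priming increased the response under this regimen. If it includes one, say that no increase was demonstrated, and show how large an effect remains plausible. You need no further group to answer this question.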